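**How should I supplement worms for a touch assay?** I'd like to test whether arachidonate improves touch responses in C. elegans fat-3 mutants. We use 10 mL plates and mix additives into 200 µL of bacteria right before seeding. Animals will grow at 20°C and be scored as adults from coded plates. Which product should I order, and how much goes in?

**Best answer.** Scorer bias is the classic trouble with touch assays, but coding removes it. Think instead about the journey from outside a living thing to its interior: when little completes it, you underestimate the effect. Reagents aimed at a transporter's inward-facing cysteine can appear feeble until detergent lets them through the cell membrane. Your lipid has membranes to cross too, so you could wrongly decide that touch doesn't depend on it.

Order methyl arachidonate. By your feeding route it reduces dauer formation at 50 µM, unlike the free acid, probably because it gets in better. The sodium salt becomes the same species as the acid in buffer, so may also fail. Use 5 µL of 100 mM ethanol stock per plate, calculating over the agar volume, with matched solvent controls. Titrate for touch, and confirm uptake in washed worms before believing a negative.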